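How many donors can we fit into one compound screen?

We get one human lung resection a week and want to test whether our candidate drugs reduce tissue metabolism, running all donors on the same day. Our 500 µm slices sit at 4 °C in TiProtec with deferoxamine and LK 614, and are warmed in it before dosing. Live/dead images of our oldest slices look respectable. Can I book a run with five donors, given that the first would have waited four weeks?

Best answer: Only plan on that after dropping both iron chelators. With your warming procedure, they can leave metabolism around twofold lower at three weeks and fivefold lower at four, while live/dead staining looks no worse. Your oldest donors would have little signal left for a drug to reduce.

Evidence is limited, so first store one donor's punches both ways for four weeks, rewarm for three hours at 37 °C, and compare blank-corrected Alamar Blue with fresh values. Even without chelators, expect to lose half. Two smaller runs, each within 14 days, are safer.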